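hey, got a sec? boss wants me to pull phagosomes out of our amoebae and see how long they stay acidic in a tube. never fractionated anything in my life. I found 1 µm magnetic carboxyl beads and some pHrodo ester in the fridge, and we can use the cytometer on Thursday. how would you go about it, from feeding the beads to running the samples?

I'd use a magnet, and rehearse before Thursday.

- pHrodo ester needs amines, so couple BSA to the beads with EDC/NHS, then label at pH 8.3 and wash.
- Assuming Dictyostelium, feed 20 million cells about 10 beads each for 15 minutes at 22 °C, wash and chase for 15.
- Lyse through a 5 µm filter in cold 210 mM sucrose, 20 mM HEPES/Tris pH 7.3, 2 mM MgATP and protease inhibitors.
- Capture magnetically, wash once gently and split with and without MgATP. Keep monovalent ions below roughly 25 mM, since more can clump Dicty vesicles and drain their acidity. That varies between labs, so rehearse with and without 50 mM KCl.
- Warm to 22 °C and read single beads every 5 minutes for an hour, finishing with 10 µM nigericin plus 50 mM KCl as your neutral baseline.

Bring beads in pH 4.5 to 7.5 buffers for calibration, and lyse beside the cytometer, since acidity can fade within minutes.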